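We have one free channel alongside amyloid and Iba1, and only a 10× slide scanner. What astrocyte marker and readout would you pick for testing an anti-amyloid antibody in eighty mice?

I'd use GFAP and measure percent positive area, separately in cortex and hippocampus. It's robust, rises strongly around plaques and is easy to automate at 10×, where fine branching can't be measured reliably. Make cortex the primary readout because its baseline GFAP is low. A chicken anti-GFAP, titrated from around 1:1,000, usually fits alongside rabbit Iba1 and mouse anti-amyloid.

As a secondary readout, use QuPath to measure GFAP coverage in a band extending about 30 µm from each plaque edge, comparing plaques of similar size. Total GFAP may fall simply because there are fewer plaques, and this shows whether the reaction around the remaining ones has changed. S100B or nuclear SOX9 would be better only if your question is astrocyte number.

In hippocampus, GFAP can cluster at plaques while falling elsewhere, so lower coverage needn't mean less gliosis. This doesn't hold in every cohort, so check by reporting total and clustered coverage by subregion. For clusters, size-filter the same mask, starting at a minimum of 1400 µm² and confirming on pilot images that most lone astrocytes drop out.

Use four to six matched sections per mouse, balance treatment groups across staining batches, and include a reference section in each. Keep exposures fixed, analyse blind and treat each mouse as one data point. If you can choose channels, GFAP is bright enough to tolerate the autofluorescent green one.

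Before staining all eighty, pilot a few treated and control brains. An anti-mouse secondary can detect a mouse therapeutic antibody bound to plaques, and the treatment may mask your detection epitope, so run a secondary-only control on treated tissue and choose a noncompeting amyloid antibody.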